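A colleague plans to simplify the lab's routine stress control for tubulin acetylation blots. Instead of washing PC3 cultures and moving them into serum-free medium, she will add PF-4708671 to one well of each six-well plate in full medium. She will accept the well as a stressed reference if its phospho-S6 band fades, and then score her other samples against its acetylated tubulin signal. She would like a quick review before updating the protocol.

The acceptance check confirms that S6K1 is inhibited, but it cannot certify a stressed reference. Phospho-S6 fades both in unstressed PC3 cells given PF-4708671 and in mouse fibroblasts stressed with sulforaphane. In the former, S6K1 Thr389 phosphorylation climbs and tubulin acetylation drops. In the latter, Thr389 phosphorylation drops and acetylation climbs. Serum deprivation also increases acetylation in those fibroblasts. Her reference could therefore point away from the response it is supposed to represent. Nor should she count on the compound sparing whatever S6K1 does apart from catalysis.

Because those stress responses come from fibroblasts, she should first see what serum withdrawal does in her PC3 cultures. Any replacement then needs a plate with four conditions: serum-free medium, its serum-fed control, inhibitor, and vehicle. An initial exposure of 10 µM for 3 hours can be adjusted as needed. She should probe all four for phospho-S6, acetylated tubulin and total tubulin. Divergent acetylation despite suppression of phospho-S6 by both treatments rules out the swap.

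My recommendation is to keep serum withdrawal in the protocol and run that plate next.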